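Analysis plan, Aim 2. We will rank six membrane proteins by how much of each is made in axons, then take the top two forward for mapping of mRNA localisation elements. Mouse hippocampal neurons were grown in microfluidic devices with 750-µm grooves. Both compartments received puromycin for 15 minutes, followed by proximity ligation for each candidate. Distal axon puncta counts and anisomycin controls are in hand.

Ranking will wait for compartment-specific labelling, because puromycin given solely to cell bodies can yield axonal puncta at this distance and duration. Existing counts could therefore favour exported proteins.

For each candidate, sister devices will receive identical pulses on axons only (A), somata only (S), or inhibitor-pretreated axons (B), with the treated side at lower volume and immediate fixation. Somata must be unlabelled in A and labelled in S. Candidates qualify when axonal puncta density A exceeds B. Crossover is documented for just one protein, so we will report (S − B)/(A − B) per candidate.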